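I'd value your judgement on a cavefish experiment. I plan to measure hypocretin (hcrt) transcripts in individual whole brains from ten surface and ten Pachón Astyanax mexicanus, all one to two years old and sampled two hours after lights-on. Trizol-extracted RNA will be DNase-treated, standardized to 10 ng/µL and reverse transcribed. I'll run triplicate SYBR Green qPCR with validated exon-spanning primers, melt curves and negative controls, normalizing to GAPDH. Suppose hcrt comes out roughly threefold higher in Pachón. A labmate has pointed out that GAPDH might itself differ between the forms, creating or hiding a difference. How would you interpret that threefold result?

Your labmate's concern is reasonable, because GAPDH normalization assumes similar expression per unit of RNA, and these forms differ in metabolism. To create the whole result, though, GAPDH would have to be threefold lower in Pachón brain, about 1.6 cycles later. A modest difference is plausible, but one that large across whole brains of comparable adults is unlikely. Since you standardize RNA input, your own data will show it: compare raw GAPDH Cq values between forms, and see whether hcrt itself comes up about 1.6 cycles earlier in Pachón. Even a half-cycle GAPDH shift in the unfavourable direction would leave roughly a twofold difference.

Relative qPCR also assumes that the samples have comparable tissue composition, which is only approximately true here. Cavefish have a smaller optic tectum, so a hypothalamic transcript makes up more of the whole-brain RNA even if its absolute amount is unchanged. However, losing a fifth of the non-expressing tissue, as a rough illustration, would inflate the ratio only 1.25-fold. Producing threefold would require losing about two thirds of the brain's RNA, far beyond the anatomical difference.

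Finally, the method assumes that primers fit both templates, and divergent populations can carry binding-site variants. These forms are closely related, though, and with primers validated in both, a hidden threefold amplification bias is unlikely.

I would read the result as a real, roughly threefold greater relative abundance of hcrt transcript in Pachón brain at that time of day. Reference variation and brain proportions could adjust the exact figure, but are unlikely to explain it away. Report the raw GAPDH Cq values alongside it to answer your labmate. The assay won't distinguish more hypocretin neurons from more transcript per neuron, which would require cell counts and staining in sections.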